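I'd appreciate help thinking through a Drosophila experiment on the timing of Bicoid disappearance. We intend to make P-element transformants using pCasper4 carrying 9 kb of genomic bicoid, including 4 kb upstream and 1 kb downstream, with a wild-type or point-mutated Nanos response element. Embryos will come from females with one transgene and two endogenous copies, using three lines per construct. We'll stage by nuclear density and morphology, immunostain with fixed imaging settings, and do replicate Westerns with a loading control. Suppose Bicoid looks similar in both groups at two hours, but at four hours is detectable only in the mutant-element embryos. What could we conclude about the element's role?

Both assays detect total Bicoid protein, from the endogenous genes and the transgene together. The endogenous contribution is common to both groups and evidently falls below detection by four hours. Staging guards against younger embryos supplying the late signal, and a correctly sized Western band argues against background staining. If the element had no role, both groups should lose Bicoid together.

The main alternative is that insertion position makes the mutant transgenes more active, so that a larger starting supply takes longer to fall below detection. However, Bicoid turns over with a half-life of very roughly half an hour to an hour, so a substantial delay would require a severalfold excess. With the transgene providing only one of three copies, it would need marked overexpression, consistently across the mutant lines. Such an excess should also be obvious at two hours, when the groups look alike. Position effects are therefore an unlikely explanation.

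The supported conclusion is that the intact element is required for the timely disappearance of Bicoid, with little effect on its early accumulation. Because the element lies in the 3′ UTR, the mutation most likely prolongs the survival or translation of the mRNA. These protein measurements do not distinguish those mechanisms or establish that Nanos itself is responsible.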